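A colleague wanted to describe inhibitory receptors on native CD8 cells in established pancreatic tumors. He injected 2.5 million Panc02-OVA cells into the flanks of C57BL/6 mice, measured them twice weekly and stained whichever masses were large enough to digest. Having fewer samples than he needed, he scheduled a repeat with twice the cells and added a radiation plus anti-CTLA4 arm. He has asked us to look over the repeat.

Doubling the inoculum leaves the likely obstacle in place. Ovalbumin provokes an early CD8 response that can stall or clear grafts, so he may again be analyzing only the tumors that escaped.

He should keep his cell dose and add 200 µg of a CD8-depleting antibody, such as 2.43, intraperitoneally on implantation day only. This can produce tumors throughout the cohort. Although it removes the very population he studies, those cells rebound in about three weeks, enter tumors in large numbers and express exhaustion markers. He should verify loss within days and recovery weekly, using a noncompeting staining clone, and test function by peptide-stimulated interferon gamma.

The therapy arm needs undepleted companions on the same regimen, with tumor-specific CD8 cells from both stained for the residency marker CD103. A short interruption of immunity at implantation can abolish cures by his chosen combination. Whether that happens when therapy begins three weeks after anti-CD8 is unknown.

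Because the approach comes from a single laboratory's model, he should first compare take, growth and infiltration against isotype-treated mice.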